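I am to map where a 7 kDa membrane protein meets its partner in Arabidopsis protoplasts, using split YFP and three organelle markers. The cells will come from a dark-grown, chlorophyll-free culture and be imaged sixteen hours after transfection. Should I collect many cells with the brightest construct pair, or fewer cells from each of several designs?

Chlorophyll autofluorescence would be the usual worry, but these cells have none. What bothers me is letting one heavily loaded version speak for the natural molecule. Added bulk can obstruct a working surface, depending on where it sits. Builders of fluorescent sensors can get fewer working designs from insertions in a protein's moving loops than from fusions to its ends, probably because the insertions hinder folding or closure.

My vulnerable surface would be a targeting signal. If it were covered, I could count hundreds of cells and still omit an organelle.

In leaves, reciprocal pairings can both light up yet give different locations. I only suspect this in protoplasts, so I'll take the second route and find out. I'll cross both fragment assignments with all three markers, making six mixes plus controls, then move the tag to the small protein's other end and titrate the DNA. If the designs disagree, I'll report each and seek confirmation with untagged protein.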